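Read hastily, poor antigen presentation after Sec22b knockdown shows how much immune cells rely on deliveries from the endoplasmic reticulum. But the knockdown can also nearly erase vesicles carrying IRAP, an enzyme needed for good presentation, possibly by misrouting it. The blocked route may be blamed for two losses. Shared machinery makes any targeted change liable to this.

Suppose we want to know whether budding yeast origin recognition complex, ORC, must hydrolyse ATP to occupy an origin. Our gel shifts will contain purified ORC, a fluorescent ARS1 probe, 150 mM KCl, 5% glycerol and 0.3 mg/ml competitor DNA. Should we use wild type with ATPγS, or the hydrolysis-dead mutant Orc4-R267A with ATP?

The mutation, like the knockdown, is trusted to remove just one thing from an interconnected machine. Hydrolysis corresponds to the delivery route, and DNA binding to the overlooked vesicles. If binding suffers separately, we will wrongly conclude that it needs hydrolysis.

And it does suffer. Although R267A looks normal in gentle footprinting, in our buffer it lacks the roughly sevenfold boost that ATP gives wild-type binding. So take the first option. Run wild type with ATPγS beside wild type with ATP, and expect similar shifts. ATPγS is slowly hydrolysed, so check turnover if you incubate for long.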